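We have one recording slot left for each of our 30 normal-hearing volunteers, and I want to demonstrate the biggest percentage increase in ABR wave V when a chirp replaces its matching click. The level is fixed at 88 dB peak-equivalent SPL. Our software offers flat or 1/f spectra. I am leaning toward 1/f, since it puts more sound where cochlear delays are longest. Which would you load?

Load the flat pair. At this level, chirps reduce the base's contribution as well as realigning it, probably because its responses to low and high frequencies no longer coincide. A 1/f tilt worsens that reduction while leaving percentage apical gain about the same, so even wave V benefits less. This ranking is provisional. To confirm it, pilot both pairs in highpass noise, subtract responses at successive cutoffs, and compare aligned band amplitudes as 100 × (chirp − click)/click. Look for more negative basal values with 1/f.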